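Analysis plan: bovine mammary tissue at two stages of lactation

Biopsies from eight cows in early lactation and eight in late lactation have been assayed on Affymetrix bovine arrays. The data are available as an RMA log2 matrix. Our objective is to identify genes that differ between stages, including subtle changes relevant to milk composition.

**Diagnosis.** Testing will wait until we have viewed difference-versus-average (MA) plots for the stage means and for individual arrays against a reference, r. This reference will be each probe set's mean, excluding its four highest and four lowest values. Curvature can persist through RMA, particularly under mainly one-directional regulation, and its artifacts could dominate a list of subtle changes.

**Adjustment.** If trends depart from zero, we will exclude controls and reduce the N remaining probe sets to 5,000 in four passes. Each pass will recompute within-array ranks and remove the (N − 5000)/4 with the highest rank variance across all cows. For each array x, lowess (span 0.25) will model x − r as a function of (x + r)/2. Fitting will be confined to this common set to spare true stage effects. Interpolated fits will be subtracted from all probe sets before testing.

**Verification.** We will look for level plots and reduced within-stage variance. Because validation against known truth is limited, we will report both adjusted and unadjusted gene lists.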